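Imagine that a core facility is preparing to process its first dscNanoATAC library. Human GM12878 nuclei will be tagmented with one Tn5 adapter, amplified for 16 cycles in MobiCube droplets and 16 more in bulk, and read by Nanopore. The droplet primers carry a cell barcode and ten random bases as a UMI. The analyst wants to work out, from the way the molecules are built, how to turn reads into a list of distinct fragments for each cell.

Most analysts would begin by assuming two independent priming events per molecule. Ten random bases give 1,048,576 possible UMIs, so equal UMIs should be vanishingly rare, and deleting them looks harmless.

In this preparation, equality is the usual outcome, found in about 80% of dual-barcode reads. One likely but unconfirmed explanation is that a strand's complementary adapters pair briefly, letting its 3′ end copy its own barcode and UMI.

To derive the cost, let N be the number of usable reads. About 0.4N show one barcode. The other 0.6N divide into 0.8 × 0.6N = 0.48N with equal UMIs and 0.12N with unequal ones. Deleting the equal class leaves only 0.52N.

Next, ask what identifies a fragment. Tn5 sets its boundaries, and the droplet sets its cell barcode. The UMI arrives during PCR, so copies of one fragment need not share it. The dependable identity is thus cell plus position, and the test of a sound read is the structure of its insert. The procedure follows.

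1. Read the tags at both ends and look up the barcodes in the whitelist.

2. On roughly 100,000 reads not yet filtered for clipping, measure UMI equality within reads, then again after shuffling UMIs within each cell. The first value should be far higher, and the matched reads should show diverse UMIs and inserts that align once.

3. Exclude reads lacking a whitelist match and reads whose cell barcodes conflict. Exclude any insert followed by its reverse complement, since its ends do not represent two insertions.

4. Pass equal-UMI, unequal-UMI and single-barcode reads alike. This choice saves nearly half the data.

5. Select primary alignments with mapping quality of at least 30, with soft clipping and hard clipping each below 150 bases.

6. Collapse reads by cell barcode and mapping coordinates using umi_tools dedup --per-cell --ignore-umi, and deliver the survivors as the fragment list.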